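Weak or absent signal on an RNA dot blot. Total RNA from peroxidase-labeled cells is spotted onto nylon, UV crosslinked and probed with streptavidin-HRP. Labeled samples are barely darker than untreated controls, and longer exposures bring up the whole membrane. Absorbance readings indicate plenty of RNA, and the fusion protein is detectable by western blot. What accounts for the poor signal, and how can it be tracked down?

Most likely there is too little biotin on the RNA. Biotin-phenol labels RNA far less efficiently than protein, and the customary 0.5 mM probe concentration limits yield. A western shows that the enzyme is present without showing that it works. Membrane background then hides what little signal there is.

Two checks separate the possibilities. Spot a dilution series of a biotinylated oligo beside the samples, and run a streptavidin blot on protein from a parallel labeled well.

If the oligo is faint or lost in background, fix detection first. Use positively charged nylon, avoid milk because it contains biotin, and try an SDS-containing nucleic acid blocking buffer, more dilute conjugate and longer washes.

If the protein blot shows only endogenous bands, labeling failed. To test APEX2 activity, preload 0.5 mM biotin-phenol for 30 minutes and add freshly diluted peroxide to 1 mM for one minute. Persistent failure suggests poor heme loading, so try a few micromolar hemin overnight. HRP fusions are inactive in the cytosol.

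If both checks pass, switch to biotin-aniline, at 5 mM for APEX2. Avoid raising biotin-phenol to 5 mM, which increases off-target RNA labeling. Spot 1 to 2 µg of column-purified RNA in a small volume. Measure it fluorometrically, since residual extraction phenol inflates absorbance, and confirm that RNase removes the signal. Should the dots stay marginal, try a pulldown with RT-qPCR for known local transcripts, because a small compartment can give good enrichment despite an unconvincing blot. The best dose may vary with the cells, so use the same assay to check that 5 mM biotin-aniline recovers more than 0.5 mM without losing enrichment over a distant transcript.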